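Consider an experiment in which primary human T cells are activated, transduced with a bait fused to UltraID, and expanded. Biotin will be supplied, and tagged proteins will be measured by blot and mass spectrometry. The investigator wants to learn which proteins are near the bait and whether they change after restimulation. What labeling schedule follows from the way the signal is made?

Ignoring turnover, measured signal is approximately S = B + r × t, where B is background, r is the average tagging rate and t is labeling time. Detection requires r × t to stand clear of variation in B.

With 50 µM biotin and 10 minutes, FLYRD18 cells meet that requirement and expanded human T cells do not. Competition from carboxylases, low ligase abundance or sluggish biotin entry could each lower r, and the equation cannot distinguish them.

The available adjustments are biotin supply and time. Raising both, to 500 µM for 16 hours at 37°C, gives detectable labeling. Estimate B from transduced cells without added biotin, and bystander tagging from UltraID-GFP, matching solvent and activation.

Because tags accumulate throughout t, long incubations blur changes. For restimulation, label separate cultures for 2 to 3 hours, initially at 500 µM. Expect usable data with only slight overall separation from controls.

The recipe is established for ZFP36L1. For another bait, first compare both doses at 10 minutes, 2 hours and 16 hours. Otherwise, confirm expression and begin at 500 µM for 16 hours.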